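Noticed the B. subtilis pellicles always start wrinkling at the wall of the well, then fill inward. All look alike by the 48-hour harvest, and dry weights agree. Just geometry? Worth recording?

Yes, it's most likely geometry, and nothing sounds wrong. A pellicle growing within a fixed boundary comes under compression and buckles. The wall anchors the film and the meniscus curves it, so the edge is a natural place for wrinkles to start. With matching appearance and dry weights at 48 hours, there's no reason to change your protocol.

It's worth one line in your notebook and a representative photograph, along with the plate type and medium volume, since well diameter and liquid depth can affect the pattern. Keep those constant between experiments.

It would only deserve proper measurement if you become interested in the timing or mechanics of wrinkling, or if a strain starts doing it differently. In that case, photograph a separate plate every hour or two with low-angle lighting, ideally without moving it, and score the time to first wrinkle. Otherwise, carry on with the harvest as you are.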